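A hasty reader of an electron micrograph might take sparse gold labelling in kidney basement membrane to mean that the protein sought is scarce. Yet fluorescent antibodies can find it easily, and gold works on cell surfaces. The bulky gold-tagged antibodies probably penetrate the matrix poorly.

Similarly, chromosome contact mapping requires cutting DNA within fixed tissue. The enzyme MboI digests liver sections 10 µm thick but does badly in thicker ones, possibly because it diffuses poorly through them. In both cases, a weak response seems to reflect the route to the target.

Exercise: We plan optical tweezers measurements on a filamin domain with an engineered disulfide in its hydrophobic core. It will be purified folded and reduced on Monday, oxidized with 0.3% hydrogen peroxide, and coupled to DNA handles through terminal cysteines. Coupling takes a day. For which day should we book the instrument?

Solution: The date depends on a reagent getting through packed material. Peroxide corresponds to the antibody or enzyme, and the fold to the matrix or tissue. Buried pairs in titin domains remain mostly reduced after days in peroxide, probably through exclusion. If filamin behaves likewise, even a Friday booking would be spent on largely reduced protein.

We cannot slice a domain thinner, so we borrow titin's empirical remedy. On Monday, add 1 mM CuCl₂ with the peroxide, without reductants or EDTA, and leave aliquots overnight at 4 °C and room temperature. On Tuesday, restore the terminal thiols with 20 mM TCEP for 30–60 minutes on ice, which buried bonds should withstand, then run size exclusion and couple. Book Wednesday for a pilot against untreated protein, and confirm further sessions once most unfolding steps are shortened.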